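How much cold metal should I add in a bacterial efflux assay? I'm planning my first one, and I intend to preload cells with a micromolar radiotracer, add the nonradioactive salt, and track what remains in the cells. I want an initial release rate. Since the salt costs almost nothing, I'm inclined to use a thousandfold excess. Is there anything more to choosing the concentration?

There is, because your cells have to cope with whatever you add. Extra cold metal can actually make label leave more slowly. The known case is plasmid-free *Cupriavidus metallidurans*, grown zinc-replete and assayed in buffer, where going from a 0.1 mM zinc chase to 1 mM cuts the initial net efflux rate by around 40%. If those are your cells, use 0.1 mM after a 20-minute pulse with 1 µM tracer, and follow them for 20 minutes.

Whether other species or metals behave that way isn't established, so check yours:

1. Load a single batch with tracer and measure its starting counts.
2. Give half your intended chase and half a tenfold lower one. In your plan, that still leaves a hundredfold excess, and you need to keep a large excess.
3. Sample both at matching times and plot counts as a fraction of the starting value.

Quote any rate as net label loss at the stated dose. If the stronger chase consistently leaves more label behind, make the weaker chase the first one you try for your experiments.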